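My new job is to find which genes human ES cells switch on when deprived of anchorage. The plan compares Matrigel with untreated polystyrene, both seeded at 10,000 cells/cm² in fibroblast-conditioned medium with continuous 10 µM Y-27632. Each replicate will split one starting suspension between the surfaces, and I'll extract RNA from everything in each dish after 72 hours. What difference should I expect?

Passage differences would be most people's concern, but each pair comes from one suspension.

I'm less sure that the treatment delivers what its name promises. We impose a condition by choosing a surface, while adding something that changes how cells respond to surfaces. Sharing an additive between groups doesn't cancel its influence when its effect depends on the very thing being varied.

Here the additive blocks ROCK, weakening junctions maintained by myosin II and, through an unresolved mechanism, permitting attachment. My supposedly unanchored sample would be anchored. I could mistake effects of lost cell contact for effects of suspension, or conclude that anchorage hardly matters.

In this medium at 10 µM, sparse human ES cells attach to untreated polystyrene and self-renew mostly alone, while those on Matrigel remain in colonies. That is the contrast I should expect, and it doesn't answer our question. I'll pilot both surfaces in mTeSR with 10 µM inhibitor, since cells fail to attach to the bare plastic in that medium. Before extracting anything, I'll inspect the dish floors on days 2–3 and confirm that enough floating cells are alive.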